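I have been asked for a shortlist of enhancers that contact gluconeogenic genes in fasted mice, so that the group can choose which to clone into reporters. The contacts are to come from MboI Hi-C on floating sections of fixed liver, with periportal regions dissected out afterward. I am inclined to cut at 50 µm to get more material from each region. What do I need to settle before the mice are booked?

My shortlist will rest on contacts that can only be captured where MboI has cut. In floating sections of fixed liver, that digestion is poor above about 10 µm, so the extra material at 50 µm would be badly digested chromatin. A good micrococcal nuclease ladder would be false comfort, since that enzyme works even at 50 µm. I will fix in 1% paraformaldehyde for 4 h at 17°C, cut at 8–10 µm and pool more sections, judging digestion from de-crosslinked, MboI-treated DNA run beside an undigested control.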